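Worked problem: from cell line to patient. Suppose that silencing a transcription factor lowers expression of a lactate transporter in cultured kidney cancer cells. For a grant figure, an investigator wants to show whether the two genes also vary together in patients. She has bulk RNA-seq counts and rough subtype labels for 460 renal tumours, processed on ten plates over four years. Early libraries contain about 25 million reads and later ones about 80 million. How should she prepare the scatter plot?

Most people would plot one gene's FPKM against the other's after a reassuring look at a PCA plot. In a cohort like this, that can display a strong correlation that is false, or conceal a real one.

FPKM and upper-quartile normalization apply one scale factor per sample, which suits only genes whose counts are proportional to library size, the total read count. In tumours, many are not. Steeply rising genes stay undercorrected, and flat genes acquire a negative trend, even when the first two principal components look clean. These trends probably inflate or depress a correlation according to whether they agree in direction, although library size may be a proxy for other batch differences.

Use RUV-III with pseudo-replicates, which estimates library-size and batch variation together and subtracts it from each gene separately.

1. Log-transform the raw counts for all genes, not just the two of interest.
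2. Define roughly homogeneous groups that span plates. Rough subtypes suffice, but mostly wrong labels can blur the biology.
3. Select control genes that reflect unwanted variation and little biology.
4. Average each subtype within every plate holding at least two or three of its tumours. Treat averages of the same subtype as replicates across plates. These are the central input.
5. Where a plate holds at least 12 of a subtype, a workable addition is to pair the average of the three largest libraries with that of the three smallest.
6. If variation in tumour purity is unwanted, similarly pair each subtype's three purest and three least pure samples across the cohort. Otherwise it remains in the data.
7. Run RUV-III with several numbers of factors. For each, compute every gene's Spearman correlation with raw library size, and compare the spread with that from repeatedly shuffling library sizes. A spread wider than nearly all shuffles shows remaining dependence.

Choose a number that lowers dependence while preserving known subtype differences, and draw the grant figure from those values.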